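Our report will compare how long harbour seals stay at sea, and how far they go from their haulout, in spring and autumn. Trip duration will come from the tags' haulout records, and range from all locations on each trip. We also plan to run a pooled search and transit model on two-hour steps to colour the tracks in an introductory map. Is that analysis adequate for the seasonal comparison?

These data arise as a seal leaves land, surfaces at a series of positions, and hauls out again. The tag records a departure time, a return time and the locations in between. Behavioural labels are attached afterwards, by a model that reads step lengths and turns.

Write the departure and return times as t₀ and t₁, the haulout position as h, and the locations as x₁ to xₙ. Your two quantities are then:

Duration = t₁ − t₀

Range = the maximum of distance(xᵢ, h) over all i

A foraging budget would have a different form, namely the number of intervals labelled search divided by the total. That ratio depends on the states offered. A pooled model with one search state counts some slow, winding harbour seal movement as transit, to a degree that differs among animals, so such budgets call for comparison with a model containing two search states.

Neither of your formulas contains a label. Reassigning an interval would alter its colour on the map and leave every duration and range identical. Use the two-state model for the illustration, and compare the seasons as planned.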